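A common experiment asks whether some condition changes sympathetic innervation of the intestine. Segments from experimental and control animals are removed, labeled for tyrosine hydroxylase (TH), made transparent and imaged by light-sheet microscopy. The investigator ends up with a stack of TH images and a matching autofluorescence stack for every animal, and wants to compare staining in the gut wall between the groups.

Follow the tissue from animal to image. In life, sympathetic axons travel through the mesentery in thick bundles and spread into two networks, the myenteric plexus within the outer muscle and the submucosal plexus beneath it.

At the bench, that muscle may come away, plexus included. What remains is still a smooth tube, with submucosa passing for its exterior even in micrographs. Meanwhile, removing the mesentery leaves a variable number of intensely stained bundles against the surface. The microscope therefore records

signal = complete wall − peeled layers + attached bundles + mucosal and luminal signal.

Only the first term answers the question. Outlining autofluorescence at a standard position controls neither the second nor the third. Since lost tissue cannot be restored, we must find places where nothing was lost and then cut away the additions. This dictates the procedure, which is done without knowing the groups.

First, generate 3D surfaces of the full segment from both channels. Turn the model all the way around, seeking patches where muscle gives way to submucosa. Separate layer colors help.

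Second, verify both plexuses with TH on, opening slices wherever the model is ambiguous. Retain only complete wall, and discard any segment lacking it. Weak staining alone is no reason for removal.

Third, excise bundles that can be followed in from outside. An intensity cutoff would risk deleting plexus as well.

Fourth, remove lumen and mucosa, whose contents and dopaminergic cells can contribute unrelated signal.

Finally, apply the remaining region R to the original TH data and calculate

mean TH = summed intensity in R / volume of R.

This argument is anatomical, and the errors remain unquantified. Estimate them by also measuring before trimming. Reinspect R in 3D, vary its edges, and compare how much each group lost. Match intestinal position, which can change brightness about twofold, and process groups together. Because axons can change their TH content, a density claim also needs fiber length within R.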